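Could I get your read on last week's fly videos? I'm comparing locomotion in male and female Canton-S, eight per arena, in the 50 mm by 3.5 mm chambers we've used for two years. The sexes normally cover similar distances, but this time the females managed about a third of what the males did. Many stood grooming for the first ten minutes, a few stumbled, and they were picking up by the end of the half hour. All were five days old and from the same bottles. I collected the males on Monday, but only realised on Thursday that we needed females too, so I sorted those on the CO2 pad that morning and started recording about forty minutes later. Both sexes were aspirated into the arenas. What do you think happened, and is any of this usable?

The females were most likely still recovering from the CO2. Forty minutes is too short, and stumbling, prolonged grooming and gradual improvement all fit. The males had three days to recover, and the chambers have a good record with both sexes.

The sex comparison isn't usable, because sex and anaesthesia are completely confounded. Keeping only the final minutes won't rescue it, since the females were still changing. The male data are fine as a baseline.

For the repeat:

- Sort both sexes in the same session, with under five minutes on the pad, and allow 48 hours on food (24 at minimum).
- House them at equal density and match mating status, since Thursday's females also had three more days in mixed company.
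- Aspirate them in, give both the same settling time, and alternate sexes across arenas at the same time of day.
- Aim for at least six arenas per sex, treating each arena as one replicate.

If you still have those females, rerun them alongside the males, and I'd expect the gap to have largely closed. If it persists in properly matched flies, check the female vials for dry or sticky food before calling it a sex difference. When you next need flies at short notice, sex them in the aspirator without anaesthetic.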